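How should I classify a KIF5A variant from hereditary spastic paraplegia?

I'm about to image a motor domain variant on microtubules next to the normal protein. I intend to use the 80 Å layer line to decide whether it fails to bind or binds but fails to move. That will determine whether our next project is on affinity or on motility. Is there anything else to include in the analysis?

Compare sums of aligned segments before assigning a defect. Use equal numbers from variant, normal and motor-free microtubules, recorded under similar conditions, and omit any disrupted tubes. Then look at how much density lies outside the wall in each.

The line alone cannot separate your two possibilities, because attached heads that are poorly ordered also give a weak signal. Kinesin-1 N255K binds tightly and looks well decorated despite a reduced line, plausibly because its heads shift about. The imaging evidence goes no further than the appearance of that mutant, so your variant could go either way.

Back up the sums with a pelleting assay in the imaging buffer and nucleotide. Binding means that the variant comes down with microtubules and stays up without them. This matters especially if the sum is faint, since head mobility or grid conditions could be responsible.

If density and pelleting are both reduced, pursue affinity. If only density is reduced, rework the grids. If both look normal, pursue motility, and follow up any weak line as possible disorder.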